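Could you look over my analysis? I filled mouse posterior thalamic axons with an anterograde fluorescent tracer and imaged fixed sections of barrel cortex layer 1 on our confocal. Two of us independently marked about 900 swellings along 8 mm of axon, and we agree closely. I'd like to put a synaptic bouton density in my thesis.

Your agreement can't reveal shared errors: you could both count non-synaptic swellings, even large ones, and overlook synapses between them. Labs get different synaptic fractions, for unresolved reasons, so check yours rather than borrowing a thalamic value.

Reconstruct some imaged axons by electron microscopy, shafts included. Find the proportion of marked swellings bearing synapses (p) and the proportion of presynaptic sites you caught (s), then multiply your density by p/s.

If that's impractical, report about 11 raw varicosities per 100 µm, alongside a sensitivity range that varies both fractions over explicitly assumed values.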